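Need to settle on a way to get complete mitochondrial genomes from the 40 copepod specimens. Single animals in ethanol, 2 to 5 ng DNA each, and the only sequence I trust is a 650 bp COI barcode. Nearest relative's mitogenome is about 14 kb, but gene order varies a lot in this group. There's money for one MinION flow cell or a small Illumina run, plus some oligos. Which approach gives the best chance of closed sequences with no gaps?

My best chance is long-range PCR outward from COI, followed by the MinION. One amplicon spans nearly the whole circle regardless of gene order, and long reads cross the control region repeats that often break Illumina assemblies. The main risk is fragmented DNA, so I'll pilot four specimens before committing the money.

1. I'll design back-to-back primers of 25 to 30 bases within the barcode, with melting temperatures around 65 to 68°C. Divergent specimens may need their own pairs. A second, offset pair provides a nested rescue.

2. I'll use 0.3 to 0.5 ng per 25 µL with a long-range enzyme such as PrimeSTAR GXL, for 30 to 35 cycles with 10 to 15 minutes of extension. Lowering extension to 60 to 65°C can help with AT-rich DNA. At least half of each extract stays in reserve.

3. If the ordinary COI PCR works but the long one fails, I'll try phi29 amplification of about 0.5 ng, which favours intact circles. That product can feed the PCR or be debranched and sequenced directly.

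4. After bead cleanup, I'll barcode the amplicons and pool them equimolar in a ligation library without shearing. One flow cell is ample for a few hundred full-length reads each. If native barcodes cost too much, indexed primer tails will do.

5. I'll build each consensus from near-full-length reads, trim the primers and close the small gap with that specimen's own COI sequence, obtained by Sanger where missing. Intact reading frames and a complete gene set help expose homopolymer errors and nuclear copies, especially if a product is unexpectedly short.

If many specimens lack their own barcode, I could also pilot an inward-facing COI pair spanning about 130 bp. With GXL, this can give a short band plus a full-circle band to gel-purify, whose internal copies of both primer sites leave no gap. It may not work at 14 kb or on damaged DNA, so outward primers remain my default.

If only a few specimens amplify, their sequences let me design overlapping 2 to 4 kb amplicons for the others of the same species. If the pilot shows that the DNA is badly degraded throughout, low-input Illumina skimming at roughly 1 to 2 Gb per animal becomes the better choice, accepting that some control regions will stay open.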